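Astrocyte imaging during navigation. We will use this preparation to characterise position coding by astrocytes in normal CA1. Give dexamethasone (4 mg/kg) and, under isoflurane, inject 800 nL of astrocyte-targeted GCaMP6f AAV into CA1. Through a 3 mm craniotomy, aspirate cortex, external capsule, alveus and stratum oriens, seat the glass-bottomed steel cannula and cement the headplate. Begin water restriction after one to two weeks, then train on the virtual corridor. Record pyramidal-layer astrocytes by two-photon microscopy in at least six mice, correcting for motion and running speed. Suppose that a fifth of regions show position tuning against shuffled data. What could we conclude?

Tuning in a fifth of regions is well above the roughly 5% expected at a conventional shuffle threshold, provided the shuffle preserves the slow time course of the signals. Whether it describes normal CA1 depends on the condition of the tissue under the glass.

Any hippocampal window provokes some gliosis near its surface. In the usual preparation, aspiration stops at the alveus, leaving it and stratum oriens as roughly 100–200 µm of intact tissue above the pyramidal layer. Here both are removed. Stratum oriens is part of CA1 and contains the pyramidal cells' basal dendrites, local interneurons and incoming fibres, while the alveus carries the output axons. The imaged astrocytes would therefore lie directly at the wound surface, among neurons with severed dendrites and axons.

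These astrocytes are very likely to be reactive, which can change the frequency, size and spread of their calcium events. The neuronal activity driving them will also be disturbed. Perioperative dexamethasone limits swelling, but neither it nor a few weeks of recovery will restore the circuit or prevent a scar against the glass. Motion correction, speed correction and shuffling do not address injury, and all six mice would share the lesion. Tuning could be increased or reduced, so a fifth cannot even serve as a lower bound.

We should change the surgery to peel away the external capsule and leave the alveus intact, then image through oriens. Afterwards, we should check layer integrity and compare GFAP and Iba1 staining at the imaging depth with the opposite hemisphere.

As written, the experiment would show that astrocytes in injured CA1 carry position-related signals. It would not establish the presence or prevalence of such coding in normal CA1.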